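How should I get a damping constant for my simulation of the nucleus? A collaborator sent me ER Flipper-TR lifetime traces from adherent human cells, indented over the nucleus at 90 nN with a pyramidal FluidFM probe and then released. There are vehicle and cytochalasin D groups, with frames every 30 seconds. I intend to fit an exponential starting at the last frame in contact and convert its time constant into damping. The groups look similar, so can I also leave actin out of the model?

Hold off on both. Retracting a deeply inserted pyramid apparently adds another load, pushing envelope and ER lifetimes above their indented values. Your damping constant would absorb that load.

For every cell and region, compute the first lifetime after retraction minus the last in contact. If it is positive beyond untouched-cell drift and prolonged-hold creep, that step cannot be modeled as passive relaxation.

Request traces from sharpened cylinders of similar stiffness. These act more locally, avoid the jump and can reveal actin dependence that pyramids mask. The supporting evidence is sparse, so start with a pilot.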